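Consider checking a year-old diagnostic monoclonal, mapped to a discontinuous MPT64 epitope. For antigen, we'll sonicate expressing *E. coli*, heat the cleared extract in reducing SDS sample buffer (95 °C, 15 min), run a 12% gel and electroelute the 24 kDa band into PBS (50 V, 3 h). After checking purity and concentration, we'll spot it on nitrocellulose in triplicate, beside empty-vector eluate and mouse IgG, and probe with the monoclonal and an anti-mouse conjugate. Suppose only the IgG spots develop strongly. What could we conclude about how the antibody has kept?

The strong IgG spots tell us that the conjugate and development worked. To blame the monoclonal for the weak MPT64 spots, we would also need to know that its epitope was on the membrane. A discontinuous epitope exists only when folding brings separate parts of the chain together, and we have heated the protein for 15 minutes in SDS and reducing agent, unfolding it and breaking its disulfide bond. Some refolding might occur in PBS, but electroelution carries SDS along with the protein, and our purity and concentration checks say nothing about shape. Even a fresh antibody could well fail on these spots.

We should repeat the blot with antigen that has never been denatured, such as MPT64 purified under native conditions or a commercial native positive control. Ideally, we would titrate the old antibody beside a lot known to work, which would both confirm that the epitope is present and reveal any loss of activity.

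From the present blot, we can conclude nothing about how the antibody has kept.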